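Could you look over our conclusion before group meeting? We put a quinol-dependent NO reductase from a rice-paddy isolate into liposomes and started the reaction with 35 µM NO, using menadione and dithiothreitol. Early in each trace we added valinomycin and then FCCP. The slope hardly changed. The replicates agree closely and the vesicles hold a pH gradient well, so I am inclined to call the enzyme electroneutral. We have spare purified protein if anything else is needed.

You cannot interpret that flat response yet, however tight the vesicles are. Valinomycin can inhibit the reductase itself, and losing a third of the activity would erase a 1.5-fold stimulation. The evidence for this is narrow, so check your own protein.

Assay it in detergent with solvent, valinomycin, FCCP and both ionophores, using your working doses and donor. Calculate f as the treated rate divided by the solvent rate. If FCCP gives f near 1, use it alone. Otherwise, screen 10 µM CCCP. Take fresh liposomes, since the old samples still contain valinomycin.

Next, run separate traces with and without protonophore until the NO is gone. Divide the uncoupled slope by the coupled slope at one concentration near the activity peak, probably 5–10 µM. At 35 µM, NO may be selectively holding back the uncoupled enzyme.

A ratio near 2 supports electrogenicity if it survives a second donor and a cytochrome c-dependent reductase shows no stimulation. If it stays near 1, measure membrane potential directly, because a gradient-insensitive step could be limiting turnover.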